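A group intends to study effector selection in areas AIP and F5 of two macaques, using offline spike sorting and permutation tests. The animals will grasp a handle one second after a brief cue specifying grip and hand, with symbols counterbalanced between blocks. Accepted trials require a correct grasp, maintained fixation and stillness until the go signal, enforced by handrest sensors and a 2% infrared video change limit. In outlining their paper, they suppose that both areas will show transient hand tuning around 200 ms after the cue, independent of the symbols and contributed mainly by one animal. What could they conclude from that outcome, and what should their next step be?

The electrodes would register a brief difference in firing between left-hand and right-hand instructions. Calling it effector selection requires that the difference follow the cue's meaning, and that it reflect choosing the hand rather than something the hand is already doing.

Counterbalancing supports the first step, because tuning that survives a symbol swap is hard to attribute to the image. Fixation limits gaze differences, and sorting errors are unlikely to create a cue-locked, hand-specific transient in two areas. Permutation tests can show that the difference is reliable, though they cannot identify its cause.

The second step rests on stillness, so I look at what was enforced. Handrest sensors establish that the hands stayed down, and the video establishes that the image changed by less than 2%. A monkey could twitch its fingers, press on the rest or tense the instructed arm and satisfy both. AIP and F5 carry movement-related and somatosensory signals, and 200 ms is early but plausible for such a response in a trained animal. A small twitch that is promptly suppressed would give a transient in both areas, and an individual habit would explain why one monkey supplies most of it. Different strategies or electrode placement could also explain that asymmetry, so movement remains a risk rather than a finding.

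They could therefore conclude that activity briefly distinguishes the instructed hand, independently of the symbols and mainly in one animal. They could not yet attribute it to selection, and more neurons would only sharpen the same ambiguous signal. Tightening the video threshold would still miss isometric contraction.

Their next step should be to record EMG from both forearms and hands alongside the neurons in both monkeys, aligned to the cue. If lateralised muscle activity accompanies the transient and the tuning disappears on quiet trials, they should treat it as movement-related and drop the selection claim. If the tuning persists with quiet muscles, they can reasonably interpret it as an early effector signal, established chiefly in one animal.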